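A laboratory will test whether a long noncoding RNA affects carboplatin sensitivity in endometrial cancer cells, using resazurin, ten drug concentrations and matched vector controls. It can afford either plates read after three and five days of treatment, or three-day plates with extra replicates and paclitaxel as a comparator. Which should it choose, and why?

Model answer: The second option observes one window and trusts a different response to validate it. Slower events can fall outside such a window entirely. In injured mouse hearts, first-week labelling catches DNA synthesis in neighbouring cells but can miss its unexplained later peak in muscle cells.

Paclitaxel resembles those prompt neighbours. Carboplatin-damaged cells probably remain alive for days, still reducing resazurin, so a protective RNA could appear irrelevant.

The first option is better. In ovarian cells, indistinguishable three-day carboplatin curves can mask sizeable resistance, and neither replication nor another drug's shift rules that out. This is only a suspicion for endometrial cells, which the five-day plates will test. Run both exposures in three independent experiments, keep untreated wells growing, reach down to lower doses, and state each IC50 ratio with its duration.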